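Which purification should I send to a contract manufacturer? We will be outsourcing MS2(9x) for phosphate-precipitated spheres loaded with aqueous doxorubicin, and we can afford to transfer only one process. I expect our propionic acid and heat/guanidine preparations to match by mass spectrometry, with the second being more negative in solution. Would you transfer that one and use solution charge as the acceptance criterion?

I would make the acid process your lead candidate and write the specification around sphere uptake. Your proposed criterion could reject the better material. Although the acid preparation is less negative while dissolved, it assembles into spheres with about double the negative zeta potential and around 70% more doxorubicin loading. Matching mass spectra won't reveal that.

This is known for one batch and one sphere recipe, so confirm it on yours before signing. Make spheres from both stocks at 10 mg/ml silk, dialyze against water, and soak 1 mg overnight in 1 ml of 25 µg/ml drug. The fall in supernatant concentration, times volume, divided by sphere mass, gives the number for your specification.

Require an A260/A280 or dye check as well. Different protein packing probably explains the gain, but the acid process has no DNase step, and you could be paying for drug bound to leftover nucleic acid. If you find any, try nuclease, clear the fragments and repeat the assay.

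Transfer the acid process once clean stock shows the advantage, and accept lots on nucleic acid content and measured loading.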